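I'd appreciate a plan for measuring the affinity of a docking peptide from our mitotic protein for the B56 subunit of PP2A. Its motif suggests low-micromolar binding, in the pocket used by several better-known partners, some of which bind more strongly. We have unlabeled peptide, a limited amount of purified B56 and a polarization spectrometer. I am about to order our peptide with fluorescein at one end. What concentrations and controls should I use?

Order the fluorescein on one of the stronger partners, and use your own peptide as the unlabeled competitor. A low-micromolar tracer stays mostly free unless you add a lot of B56, and hands-on experience is that a dye can make a well-behaved peptide insoluble. Direct labeling is preferable when it yields a soluble, tight tracer, but your expected affinity and protein supply argue against it. When your peptide displaces a labeled partner from their common pocket, polarization drops, and that drop gives you the affinity.

1. Pick the partner carefully, since everything depends on it. It must use the same pocket and stay dissolved when labeled. Favor one that shares your peptide's key residues and is disrupted by the same B56 mutations.
2. Using B56 with the pocket exposed, titrate 0 to 4 µM protein into 0.1 µM tracer and fit the Kd. The amounts here assume a value near 0.4 µM, so rescale them if yours differs greatly.
3. Prepare 0.1 µM tracer with B56 at half-maximal binding, which is about 0.4 µM in that case. Add your unlabeled peptide from 0 to 40 µM. Run a nonbinding peptide over the same range, and read tracer alone.
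4. Require a sigmoidal decrease from your peptide and no decrease from the nonbinder. This design is established for the yeast peptides Mif2 and Ame1 on Mtw1-Nnf1, and this step validates it for your pair.
5. Fit a competition model using the tracer's measured Kd. Describe the result as approximate, because calorimetry can give several-fold weaker binding.

If you later test B56 mutants or seek blockers selective for your peptide, measure it directly by pull-down or calorimetry. Mutations may weaken the substitute too, and selective compounds can leave it bound. For the present question, order the labeled partner and include your unlabeled peptide as the positive control in every run.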